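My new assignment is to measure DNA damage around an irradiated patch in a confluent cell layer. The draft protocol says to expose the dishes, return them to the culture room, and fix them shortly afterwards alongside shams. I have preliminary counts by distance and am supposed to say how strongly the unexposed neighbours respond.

Ordinarily I would trust shams to cancel handling, but they have no radiation-induced signal to lose. Cells apparently regenerate that signal between neighbours, and carrying probably dilutes the messengers involved, lowering damage even millimetres out. My preliminary counts are therefore probably too low.

I will keep dishes warm and still, in the same medium, from irradiation through fixation. Because the evidence is slight, I will also fix carried dishes after the same interval, give both groups shams, and estimate the loss as stationary excess over sham minus carried excess over sham.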